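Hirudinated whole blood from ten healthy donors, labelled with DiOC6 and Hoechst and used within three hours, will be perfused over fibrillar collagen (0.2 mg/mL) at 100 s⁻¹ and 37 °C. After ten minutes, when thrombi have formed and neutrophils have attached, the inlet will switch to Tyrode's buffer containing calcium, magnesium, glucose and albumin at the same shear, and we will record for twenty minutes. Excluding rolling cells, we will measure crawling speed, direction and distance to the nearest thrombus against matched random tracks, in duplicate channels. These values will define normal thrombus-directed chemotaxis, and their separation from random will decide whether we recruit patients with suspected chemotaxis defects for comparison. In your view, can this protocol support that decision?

The decision requires healthy neutrophils to show thrombus-directed movement clearly enough for a defect to be detectable. Much of the design favours this. Hirudin preserves the divalent cations that integrins need, and although it blocks thrombin, collagen still activates platelets. The three-hour limit restricts deterioration, low shear permits attachment, and excluding rolling cells removes most passive motion. Ten donors in duplicate should give a reasonable first estimate of variability.

The harder issue is whether the stimulus persists during recording. Attachment takes place in blood, but every measurement is made in buffer. Calcium, magnesium, glucose and albumin support adhesion and metabolism, yet the switch ends the supply of fresh platelets. Granule release is largely a brief event after activation, so sustained output of attractants such as CXCL7 depends substantially on continued recruitment. The switch also removes plasma proteins, including fibrinogen and complement, that support thrombus stability and neutrophil activation.

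An existing gradient is unlikely to bridge the gap. At 100 s⁻¹, fluid 5 µm above the surface moves at about 500 µm per second, clearing free attractant within seconds to minutes. Bound chemokine and residual secretion may still guide cells touching a thrombus, but cannot be assumed to guide more distant cells for twenty minutes. Healthy neutrophils could therefore slow down or wander because their stimulus is fading. Random tracks and duplicate channels would not identify that cause, and a useful patient study could be abandoned, or built on a reference range that mainly describes washout.

Buffer does offer cleaner images and stationary targets. However, DiOC6 and Hoechst should allow thrombi and nucleated cells to be followed at the wall in whole blood, with thrombus edges located frame by frame. Continued growth could then shorten the distance to a cell that has not moved, and downstream crawling could also mimic attraction, so the random comparison must account for both.

As written, the protocol cannot reliably support the recruitment decision. I recommend omitting the buffer switch and recording under continued perfusion with hirudinated whole blood, using random tracks that share the cells' starting positions, flow bias and changing thrombus boundaries. Patients should be recruited if healthy donors separate consistently from random under those conditions.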